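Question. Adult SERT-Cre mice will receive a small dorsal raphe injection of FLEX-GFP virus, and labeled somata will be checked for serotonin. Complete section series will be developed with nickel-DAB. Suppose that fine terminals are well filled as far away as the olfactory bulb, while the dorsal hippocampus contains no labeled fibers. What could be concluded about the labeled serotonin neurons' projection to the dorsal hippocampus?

Model answer. Inadequate filling is the obvious concern, but terminals much farther along the pathway are well labeled.

The experiment depends on a genetic gate, and closed gates often let some expression through. After raphe injections, this can make roughly 1–10% of labeled ascending axons non-serotonergic, so claiming a terminal field requires confirming its fibers with serotonin and transporter staining.

That error works only by adding fibers, however, and this question concerns a region with none. Leak may well occur in these mice, but it cannot erase a serotonin axon's label. The ordinary reading stands without co-staining the hippocampus: the serotonin neurons labeled by this injection send no detectable projection to its dorsal part.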